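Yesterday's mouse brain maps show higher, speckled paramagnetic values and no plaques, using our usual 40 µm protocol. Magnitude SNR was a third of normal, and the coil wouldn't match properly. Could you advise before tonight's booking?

The coil problem is almost certainly behind the maps, so sort out the match before scanning overnight. Low SNR buries plaques, and source separation can turn noise into speckled, falsely high paramagnetic values.

Start by reseating the connectors, then check the tuning curve and SNR on a standard phantom.

If the phantom won't match either, suspect a cable, connector or matching capacitor. Swap in a good cable, especially if the dip jumps when you gently move it. If the dip ignores the matching rod, the rod or capacitor probably needs repair. For a cryoprobe, also confirm that it's fully cold.

If the phantom is fine, the sample is probably loading the coil differently. Look for PBS in place of your usual fluorinated fluid, a larger tube or an off-centre position. Blot the brain, remount it without bubbles and retune.

Before committing tonight, run a short gradient echo on the brain and go ahead if SNR and reference power are back to normal. Otherwise, borrow a coil or rebook, bearing in mind that a different coil complicates comparisons within a cohort. Averaging away a threefold loss would take nine times as long, and larger voxels would sacrifice the plaques.

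Exclude yesterday's maps and rescan those brains once the coil is working.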